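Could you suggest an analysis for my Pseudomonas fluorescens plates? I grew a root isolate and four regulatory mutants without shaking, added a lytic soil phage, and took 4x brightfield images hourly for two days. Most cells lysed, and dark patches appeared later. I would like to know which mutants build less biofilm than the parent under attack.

Counting every dark patch could make a defective mutant look normal. After lysis, matrix-deficient cells can form large aggregates that the parent lacks, inflating their score.

Grow a strain lacking essential matrix synthesis genes alongside yours, with and without phage. If it aggregates, choose a maximum object area that rejects those objects but retains mature parental colonies. Apply it to every well, then sum inverted intensity within the remaining objects. If sizes overlap, label the matrix instead. Evidence across species is thin, so let this control decide whether you filter.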